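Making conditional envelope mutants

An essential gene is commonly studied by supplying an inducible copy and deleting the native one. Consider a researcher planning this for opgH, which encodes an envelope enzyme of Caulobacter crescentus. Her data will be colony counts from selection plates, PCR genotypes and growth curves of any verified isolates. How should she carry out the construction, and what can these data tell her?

Colony counts and genotypes record which cells came through construction, whereas growth curves describe only the descendants of those survivors. The two can disagree. OpgH depletion strains can fail to be recovered in the complex medium PYE yet be obtainable in M2G minimal medium, although the finished strain grows like wild type in PYE with inducer. This rests on a brief observation in the NA1000 background. The low osmolarity of PYE or slower growth in M2G might be responsible, but the cause is unknown, so salted PYE cannot be assumed to serve.

Begin in M2G at 30°C with the complementing copy induced. For a vanillate-controlled copy, 0.5 mM is a reasonable starting concentration. Depletion kills in either medium, so the inducer is always required. Give colonies extra time, and confirm their genotypes. Finished strains may be grown in liquid PYE with inducer, but should return to M2G whenever another allele is added.

M2G has no established advantage for other envelope pathways or species. For those mutants, run a second medium beside the usual one from the first attempt.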